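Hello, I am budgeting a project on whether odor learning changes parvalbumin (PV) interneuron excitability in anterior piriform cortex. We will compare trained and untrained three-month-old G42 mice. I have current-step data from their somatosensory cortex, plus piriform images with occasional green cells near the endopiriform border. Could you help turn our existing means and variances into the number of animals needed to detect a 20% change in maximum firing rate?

Base the project on PV-Cre mice, and calculate animal numbers from a piriform pilot. Occasional, deeply placed labeling can signal a change in which type a reporter marks. In this region, G42 cells are adapting neurons of about 450 MΩ, with 1.0 ms spikes and top rates around 70 Hz. Local PV-Cre and neocortical G42 cells both reach roughly 200 Hz. Padding your variance would only buy a more precise answer about the wrong population.

Evidence for these figures is slim and comes from juveniles, so include both lines in your adult pilot.

1. Count labeled cells by layer. G42 may be only about a quarter as dense as PV-Cre, although that ratio is particularly uncertain. Low density alone does not prove a physiological difference.
2. Set each current increment to the intended voltage deflection divided by resistance. For piriform G42, take 5–10 pA steps for passive responses and roughly 10 pA steps approaching rheobase. Digitize broad spikes at 20 kHz or more, and fast ones at a higher rate, such as 50 kHz.
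3. Include neocortical G42 cells from those same slices. If they behave normally, your preparation is unlikely to explain the contrast.
4. Record piriform PV-Cre cells under matching conditions. For every cell, tabulate resistance, time constant, rheobase, half-width, maximum rate, sag, last/first interspike interval ratio and interval variability.
5. Subtract each feature's pooled mean, divide by its standard deviation, and cluster with Ward's method. If G42 forms its own group, exclude it as a stand-in for PV cells.
6. Immunostain both lines. Expect about 95% of PV-Cre cells to be positive, while the answer for piriform G42 remains open.
7. Estimate mice per group as n ≈ 16s²/d², for 80% power at a two-sided 5% level. Here s is the standard deviation of per-mouse mean PV-Cre rates, and d is 20% of their average.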